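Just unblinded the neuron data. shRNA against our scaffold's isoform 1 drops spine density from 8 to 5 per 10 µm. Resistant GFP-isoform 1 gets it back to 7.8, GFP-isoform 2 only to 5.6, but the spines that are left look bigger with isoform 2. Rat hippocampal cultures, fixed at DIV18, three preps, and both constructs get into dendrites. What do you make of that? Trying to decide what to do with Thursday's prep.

It may be a real isoform difference, but test untagged isoform 2 before concluding that. Isoform 1 recovers about 93% of the loss, which argues that the shRNA effect is on target, while isoform 2 recovers about 20%, possibly no better than knockdown alone. However, a tag can leave a protein able to do its own job yet unable to cover for a relative, and isoform 1 tolerating GFP doesn't rule that out.

Isoform 2 may support spine growth without supporting formation or maintenance, but I'm less sure about the size result. Losing small spines raises the mean, and a GFP fusion that concentrates in heads makes them look bigger.

Before Thursday, I'd check three things in the existing images:

1. Compare dendritic GFP intensity and plot it against spine density. If isoform 2 still fails at matched levels, in all three preps, dose is an unlikely explanation.
2. Measure head size in an independent fill channel, if you have one, and plot spines per 10 µm in each size bin. More large spines than with knockdown alone suggests growth, whereas the same number suggests selective survival.
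3. Compare spine to shaft enrichment, since reaching dendrites doesn't guarantee reaching synapses.

On Thursday, I'd repeat control, knockdown and both rescues alongside untagged, resistant versions of both isoforms (next prep if they need cloning), checking expression by staining. If only untagged isoform 2 rescues, at levels similar to its fusion, the tag was the problem. If it also fails while untagged isoform 1 works, that supports a real difference.

Also add each isoform with control shRNA. That tells you whether isoform 2 enlarges spines or lowers density by itself, as it might by competing with isoform 1. Keep your timing and DIV18 fixation, equalize total DNA, and include a red fill throughout. Aim for 10 to 15 neurons per condition, blinded again, with prep as the replicate.

Plate spare coverslips for vGlut1 with Homer1, and for live labeling of surface GluA1. If the big spines have presynaptic partners and more receptor, mEPSC recordings are worth doing next. If the size effect disappears and untagged isoform 2 fails too, move on to swapping the regions that differ between the isoforms.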